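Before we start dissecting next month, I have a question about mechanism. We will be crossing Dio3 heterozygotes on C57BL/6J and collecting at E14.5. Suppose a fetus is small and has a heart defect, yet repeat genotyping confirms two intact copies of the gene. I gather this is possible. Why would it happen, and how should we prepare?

It does happen: these litters are underweight across all genotypes at E14.5, and heart and palate defects reach some wild types. The reason remains unsettled. Dio3 inactivates thyroid hormone, so a shortage in the mother or adjacent fetuses might alter exposure, but breeder background could also contribute.

Separating those possibilities takes reciprocal heterozygote × wild-type crosses and hormone assays. Your first need is an unaffected reference, which siblings cannot provide. Mate same-colony wild-type pairs concurrently, matched for age and parity, keep their fetuses as a distinct group, and compare across crosses as well as among siblings.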